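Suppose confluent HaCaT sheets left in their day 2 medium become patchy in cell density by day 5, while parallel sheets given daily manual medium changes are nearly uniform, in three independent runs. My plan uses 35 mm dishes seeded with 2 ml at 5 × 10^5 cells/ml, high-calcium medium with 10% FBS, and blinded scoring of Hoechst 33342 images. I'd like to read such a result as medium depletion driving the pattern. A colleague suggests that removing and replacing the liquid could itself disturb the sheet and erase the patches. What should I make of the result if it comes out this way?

Your colleague is right that a medium change alters two things at once, the liquid's composition and the sheet's handling. For handling to explain the result, though, a few seconds of flow each day would have to redistribute cells across the dish, or trigger a response lasting long enough to stop patches forming. Confluent HaCaT cells in high calcium are held together by adherens junctions and desmosomes and are firmly attached to the dish. Gentle pipetting down the wall is very unlikely to rearrange them, and any shear signalling should be brief. Rough handling would tend to leave tears or bare areas near the pipette, making the sheet less uniform.

The chemical difference is much larger. You start with a million cells in 2 ml, and the unfed sheets then spend three days in the same medium at confluence. That is ample opportunity to draw down serum factors and nutrients, whereas daily feeding keeps restoring them. The same conditions also let lactate, acid and secreted factors accumulate, and feeding removes those. That is plausible enough to affect how narrowly you define depletion, although it still places the cause in the medium.

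If the result comes out this way, I would read it as good evidence that medium exhaustion drives the pattern and that replenishment suppresses it, with mechanical erasure an unlikely explanation. Keep the plan, add warm medium gently, and don't let the sheet dry. If you want to answer your colleague directly, withdraw and return the same medium daily in a few dishes, which I expect will still become patchy. To go further and attribute the effect to a particular missing component, add concentrated serum or nutrients to the old medium and see which keeps the sheet uniform.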